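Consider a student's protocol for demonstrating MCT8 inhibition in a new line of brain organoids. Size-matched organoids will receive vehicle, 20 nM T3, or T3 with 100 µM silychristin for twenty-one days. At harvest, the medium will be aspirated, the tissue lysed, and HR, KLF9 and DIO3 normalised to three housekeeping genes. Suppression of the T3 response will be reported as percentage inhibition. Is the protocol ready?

Notice that the quantity measured differs from the quantity reported. Converting a late response into the activity of an early step assumes that the two rise and fall together. In a system with parallel entrances and its own means of destroying the signal, they may not.

The early step in this case is transport, and the late response is transcription. Under the proposed high-dose, chronic conditions, silychristin can increase all three transcripts over T3 alone. Other carriers may sustain signalling, but the increase, which also follows deiodinase inhibition, is not understood. The student would calculate a negative inhibition and blame the drug or the line, having sent the informative sample into the waste flask.

The protocol needs revising, because suppressed expression is not a valid requirement for MCT8 blockade. Keep the medium, collecting it at one fixed interval between 48 and 72 hours after the last complete change. Add organoid-free T3 wells and a group given T3 with 30 µM iopanoic acid. Report depletion, 1 − (T3 with organoids / T3 without), which should be near 80% for T3 alone and clearly lower with either inhibitor, and confirm that tissue loss is not responsible. Finally, measure 3,3′-T2 and 3′-T1 by LC-MS/MS, using six to ten organoids in 4 mL. The share T2 / (T2 + T1) should remain about 40% when transport is inhibited, and rise beyond 90% when deiodination is.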